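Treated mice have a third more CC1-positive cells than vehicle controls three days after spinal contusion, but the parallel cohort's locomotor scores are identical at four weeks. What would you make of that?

My first reading is that the treatment spares some oligodendrocytes early, but that the gain either doesn't last or isn't enough to change walking. The results are compatible, because locomotion depends heavily on spared axons, and oligodendrocytes keep dying for weeks. Three days is also early for much replacement.

The most useful next step is to stain the four-week cords for CC1 with SOX10 or Olig2, and measure spared white matter with eriochrome cyanine. If the counts have converged, you may have delayed death, or controls may have caught up through replacement. A seven or fourteen day cohort given EdU would help separate those, and delayed death would argue for longer dosing.

If the difference persists, check whether the cells lie in the ventral and lateral white matter, which matters most for open-field scores. Those scores can also miss modest benefits, so look at BMS subscores and recovery curves, and add a horizontal ladder next time if the mice can step.

Before building on it, confirm the three-day result with a lineage marker, since CC1 can label reactive astrocytes. It can also label grey matter neurons near the lesion at 24 hours. Whether that lasts to day three is uncertain, so add NeuN if the extra cells are in grey matter. Count blind at matched distances, separating grey and white matter, and compare totals per section, as reduced swelling alone raises density. For now, I'd report more CC1-positive cells acutely with no detectable locomotor benefit, giving the confidence interval to show how much benefit you could have missed.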